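An effect measured soon after a treatment begins may be much smaller once the organism has lived with it. Zebrafish larvae bathed for days in a regularly renewed kinase inhibitor can recover the phosphorylation that it initially blocked, possibly by accumulating more kinase. Late samples then no longer represent inhibition.

Similarly, blocking the acidification of cell compartments throughout a viral infection can leave final yield untouched, although starting the block during rapid replication cuts it sharply. Compensation is one possible explanation. In neither case does exposure guarantee effect.

Consider a scheduling problem.

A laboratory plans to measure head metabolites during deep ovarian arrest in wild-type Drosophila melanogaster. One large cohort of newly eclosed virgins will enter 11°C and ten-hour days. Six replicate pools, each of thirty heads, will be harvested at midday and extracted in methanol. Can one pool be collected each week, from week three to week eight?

The cold corresponds to the maintained drug, and arrest to the inhibition. Later pools would increasingly include females that had escaped, diluting any signature of arrest and disguising a trend as replicate noise.

These harvests are therefore not replicates. Yolk is present in roughly half of such females at one to two weeks, is rarest near three, and reappears in about half by six to nine without rewarming. Locate the strain's temporary minimum with a pilot at weeks 0, 1, 2, 3, 4, 6 and 9. Then stagger six cohorts into the cold, so that each weekly harvest falls at that minimum.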